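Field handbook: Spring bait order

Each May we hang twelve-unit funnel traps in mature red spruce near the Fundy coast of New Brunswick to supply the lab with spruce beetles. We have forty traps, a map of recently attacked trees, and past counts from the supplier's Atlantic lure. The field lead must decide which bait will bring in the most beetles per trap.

1. Make MCOL, seudenol and spruce terpenes, without frontalin, your lead candidate. It follows what eastern beetles actually emit, and should catch around four to ten times as many as the frontalin-based Atlantic product.
2. Also order the Atlantic and Rocky Mountain lures, and the lead blend with frontalin added. Evidence for the gain is limited, and whether frontalin repels these beetles remains unsettled.
3. Randomize all four within ten blocks, with identical terpenes and at least 15 m between traps. This separates pheromone effects from host odour and location.
4. Total each trap by species and sex, including predators. Eastern larch beetles can inflate counts, and males will predominate.
5. When a cup is lost, exclude that date throughout its block, so that no bait is penalized.
6. Fit count ~ lure + (1 | block) as a Poisson mixed model. Check overdispersion, which exaggerates significance, before running a likelihood ratio test and Tukey contrasts.
7. Start again from local pheromone profiles in any new region, because production varies geographically.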